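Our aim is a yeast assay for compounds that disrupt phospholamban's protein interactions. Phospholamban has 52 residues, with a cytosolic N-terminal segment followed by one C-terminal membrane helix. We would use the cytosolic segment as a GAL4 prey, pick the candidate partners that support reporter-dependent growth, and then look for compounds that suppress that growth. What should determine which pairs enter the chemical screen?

A quick partner list from the cytosolic segment could omit the very interactions you want to disrupt. A compound scores by lowering an existing signal, and that signal exists only if the constructs retain what the interaction needs. Any pair lost during cloning is therefore invisible to the entire screen.

Nuclear reporters do not automatically require soluble fusions. The tail-anchored lettuce factor LsNAC069 gives selective GAL4 signals with its anchor, and without that region loses interactions that hold in plant cells. Whether phospholamban does likewise is a question for your pilot.

So make two preys with N-terminal activation domains, one running to the native stop and one ending just before the helix. Test both on histidine and adenine selection, with empty-vector and unrelated-protein controls, and blot for expression. If the deletion is expressed but only the intact prey gives growth, the signal needs the anchor region. If both fail, try an anchorless partner or split-ubiquitin. Confirm positives by co-localization and reciprocal co-immunoprecipitation, and build the screen on confirmed pairs, preferring intact phospholamban.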